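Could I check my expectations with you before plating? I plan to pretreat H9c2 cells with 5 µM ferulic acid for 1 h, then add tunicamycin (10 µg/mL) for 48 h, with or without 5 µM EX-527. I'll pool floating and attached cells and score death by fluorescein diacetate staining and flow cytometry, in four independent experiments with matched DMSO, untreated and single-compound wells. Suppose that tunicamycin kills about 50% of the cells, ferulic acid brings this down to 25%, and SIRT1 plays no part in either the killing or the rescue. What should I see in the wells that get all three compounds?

If SIRT1 contributes to neither killing nor rescue, inhibiting it should leave both unchanged. So imagine that the triple wells came back near 50% death while every control looked fine, and you wrongly concluded that ferulic acid needs SIRT1. What could have happened?

The most obvious candidate is an off-target action of EX-527 that matters only in stressed or protected cells. EX-527 alone would not reveal this, and even tunicamycin plus EX-527 would miss an effect specific to the rescue pathway. To erase protection, however, the drug would have to substantially inhibit another protein on which that protection depends. EX-527 inhibits SIRT1 at roughly 0.1 µM in enzyme assays, whereas its nearest alternative targets, SIRT2 and SIRT3, generally need much higher concentrations, roughly tens of micromolar. Slight SIRT2 inhibition at 5 µM is possible, but it is unlikely to shift death by 25 percentage points, and nothing here suggests that the rescue depends on it.

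The other candidate is the readout. Fluorescein diacetate reports esterase activity and membrane integrity, and cells that disintegrate over 48 h can drop out of the count as debris. To mimic a reversal, EX-527 would have to greatly alter dye handling or the recovery of dead cells. Pooling floating and attached cells removes the main source of loss, the live and dead peaks are usually well separated, and your EX-527-only wells would expose a general staining effect. That makes this explanation unlikely too.

You should therefore see about 25% death, or 75% fluorescein-positive cells, in the triple wells, essentially the same as with ferulic acid plus tunicamycin. Tunicamycin plus EX-527 should stay near 50% death, and ferulic acid or EX-527 alone should sit near the DMSO baseline. You can plate as planned.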